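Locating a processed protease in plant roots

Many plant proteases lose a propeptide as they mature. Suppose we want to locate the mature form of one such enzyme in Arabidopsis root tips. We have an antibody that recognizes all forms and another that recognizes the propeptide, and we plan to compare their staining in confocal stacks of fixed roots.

Most people would begin by labeling any structure seen only with the first antibody as mature enzyme. This assumes that the second antibody reveals precursor wherever it lies. For the phosphatase TRAP in fixed human MDA-MB-231 cells, however, such a pair disagrees over vesicles even when no cleaved protein is detectable by blot. Whether this extends to roots is unsettled, so the place to start is a control.

Find comparable roots, perhaps from a processing mutant, whose reducing blot shows precursor and no detectable mature enzyme. Stain them beside the experimental roots with each antibody at matched settings. In summed z-stacks, calculate 100 × standard deviation / mean pixel intensity over each cell's cytoplasm. A higher value with the all-forms antibody means that its staining is more punctate.

When the control is bright enough to judge and the antibodies disagree only where cleavage occurs, assign the structures provisionally to the mature form. When the control also shows disagreement, or none is available, describe them as stained by the all-forms antibody and leave the form unnamed.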